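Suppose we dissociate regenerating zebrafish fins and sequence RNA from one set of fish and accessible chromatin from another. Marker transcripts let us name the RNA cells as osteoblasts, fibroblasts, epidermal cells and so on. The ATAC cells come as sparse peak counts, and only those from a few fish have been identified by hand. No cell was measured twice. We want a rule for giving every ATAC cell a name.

Begin with how the measurements arise. A cell has a hidden state z. Its transcripts are a noisy sample from some function f(z), and its accessible fragments are a noisy sample from a different function g(z). We observe only one of these per cell.

1. Because no cell connects the assays, the connection must come from prior knowledge of which peaks relate to which genes. Supply these links and the unbinarized counts to GLUE, which estimates a common z by minimizing a loss L₀ without cell labels.

2. If alignment succeeds, nearby cells have similar states whichever assay they came from. We can therefore estimate P(type c | ATAC cell) = n(c)/30, where n(c) counts type c among its 30 nearest RNA neighbors. Assign the most probable type. This is the default rule.

3. Now consider attaching a linear classifier to z, giving L = L₀ + λH. Here H is the cross-entropy, the mean of −log P(correct label) over RNA cells. No ATAC cell appears in H, so it can fall without any ATAC cell being better placed. It might even pull RNA cells apart along directions that chromatin cannot follow, although that mechanism is untested.

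4. The algebra thus promises no gain, and in practice there usually is none. GLUE tends to lose accuracy even on shared types. Some methods differ, notably scDML, so the value of λ is an empirical question for each method and tissue.

5. To answer it, compare positive values with λ = 0, holding seeds and the neighbor rule fixed. On independently identified ATAC cells, compute balanced accuracy = (1/C) × Σ (correctly labeled cells of type c / all cells of type c), summing over the C shared types.

6. Select λ on some fish and evaluate it on others. Accept it only if the improvement exceeds the spread across runs. If the hand annotations cannot support this test, keep the rule in step 2.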